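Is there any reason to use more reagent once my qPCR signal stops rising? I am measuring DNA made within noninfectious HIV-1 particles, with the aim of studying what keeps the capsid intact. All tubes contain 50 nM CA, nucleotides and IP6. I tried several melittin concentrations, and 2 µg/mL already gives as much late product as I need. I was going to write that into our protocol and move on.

Yes, because you want the signal to reflect the capsid. If you only wanted DNA, your choice would be reasonable.

Letting nucleotides in can take less melittin than making the core rely on added IP6. Under about 2.5 µg/mL at your input, tubes without IP6 may make nearly as much late product as tubes with it. Since all your tubes contained IP6, you could not have seen this.

Keep the particles and buffer constant, and run 1, 2.5, 5, 10 and 20 µg/mL in two rows, one with 40 µM IP6 and one without. Add controls omitting melittin or dNTPs. After 16 hours at 37°C, measure early and late DNA, then divide the first row's late counts by the second's. A denominator at the no-dNTP background makes that ratio a lower bound. Pick a dose on the ratio's high plateau that still gives good supplemented yield. I would pencil in 10 µg/mL.

Protection by unstripped membrane is the suspected cause, but the evidence is slim and the cutoff may vary, so trust your own titration.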